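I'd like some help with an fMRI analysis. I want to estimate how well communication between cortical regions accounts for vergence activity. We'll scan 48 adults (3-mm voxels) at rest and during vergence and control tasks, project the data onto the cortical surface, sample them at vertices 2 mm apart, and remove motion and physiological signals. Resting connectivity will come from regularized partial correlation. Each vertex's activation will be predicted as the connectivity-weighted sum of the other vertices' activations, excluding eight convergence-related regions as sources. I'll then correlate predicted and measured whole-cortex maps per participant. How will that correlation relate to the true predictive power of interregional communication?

Vertices 2 mm apart sample your 3-mm voxels more finely than they were measured, so adjacent vertices often draw on the same voxels. Interpolation and the spatial spread of the BOLD response add further shared signal. Partial correlation will give these neighbours large weights, because they are the best predictors of each other at rest.

The same mixing occurs in the task maps. Each vertex is therefore predicted largely from near-copies of its own activation, noise included. Removing motion and physiological signals does not undo this, and excluding eight regions leaves the immediate neighbours available across nearly all the remaining cortex.

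Your correlation will consequently overestimate the predictive power of interregional communication, probably substantially. It could be high even with no communication between regions. Exclude sources within roughly 10 mm of each target, including across sulci, and preferably its whole region, before fitting connectivity. Then compare accuracy with a distance-only model to see what the connections add.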